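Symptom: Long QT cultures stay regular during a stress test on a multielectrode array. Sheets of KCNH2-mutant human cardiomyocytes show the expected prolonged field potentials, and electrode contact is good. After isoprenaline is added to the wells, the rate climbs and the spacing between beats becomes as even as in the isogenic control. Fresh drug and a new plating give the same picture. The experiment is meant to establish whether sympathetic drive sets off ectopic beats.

Likely cause: The wells lack neurons. KCNH2 variants can make sympathetic neurons overactive, and dissolved agonist reproduces neither that activity nor local transmitter and co-transmitter release, whatever instrument records the beats.

Remedy: Supply variant-carrying neurons and stimulate them.

1. Set 250,000 iPSCs in 50 µL of 1 mg/mL collagen. Feed with Neurobasal-A containing B27, N2 and ascorbate.
2. Supply 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT on days 0–5. Give 100 nM retinoic acid on days 3–10, 10 ng/mL BMP4 on 3–15, 10 ng/mL FGF2 on 10–15, 5 ng/mL TGFβ1 on 10–28 and 2.5 µM DAPT on 15–28. Verify PHOX2B, TH and DBH.
3. Attach day-40 organoids to the muscle and maintain for six weeks in a 1:1 mix of neural and cardiac media. Pair mutant with mutant, control with control, and mutant neurons with control muscle, which reveals what the neurons alone contribute.
4. Acquire a baseline at the calcium concentration giving half-maximal contraction, titrated using video if necessary.
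5. Apply 100 nM atropine to counter cholinergic neurons, followed by 30 µM nicotine. **Keep recording during dosing and analyze the first 30 seconds.** The usual settling period can hide the entire response.
6. Compute the standard deviation of interbeat intervals, compare it with baseline and between pairings, and look for premature beats rather than simple acceleration.
7. In other wells, test 1 µM isoprenaline, 1 µM propranolol pretreatment, and a second nicotine challenge after 50 µM mexiletine. Neuronal irregularity can persist under propranolol. Mexiletine may suppress it, but affects both nerve and muscle and is above clinical levels here.
8. Exclude direct nicotine effects in neuron-free mutant wells, and desensitization by rechallenging without mexiletine. Verify afterdepolarizations with membrane voltage recordings.

These conditions come from rings and very few variants, so validate coupling in your sheets. Controls should accelerate with nicotine and slow again with propranolol. Even in rings, expect about a third not to respond, so plate spares and report failures. If neurons are unavailable, describe the isoprenaline response and leave sympathetic triggering unresolved.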